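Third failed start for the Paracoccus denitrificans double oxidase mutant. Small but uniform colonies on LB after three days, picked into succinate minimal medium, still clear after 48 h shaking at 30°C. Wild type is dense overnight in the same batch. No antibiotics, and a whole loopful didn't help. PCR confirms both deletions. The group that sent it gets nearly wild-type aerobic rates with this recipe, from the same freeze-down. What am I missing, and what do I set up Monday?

My best bet is that the mutant can't manage the jump from an LB colony into minimal broth, however much you add. Try a passage on succinate agar (your medium with 1.5% agar), so it adjusts to the nutrients before facing liquid. This may not work for your strain, so run a liquid preculture too, and ask the other group exactly how they start theirs.

Streak mutant and wild type on LB on Friday. On Monday, restreak both on succinate agar. Once colonies are pickable, inoculate succinate broth at equal density from these and from fresh LB plates. Growth only from succinate agar points to culture history.

Also on Monday, put several colonies into 5 to 10 mL LB at 30°C and wait for an OD600 of about 0.5, even if that takes a day or two. Spin gently, resuspend in warm succinate medium, and start at about 0.1, with wild type alongside.

Split that mutant culture four ways: normal shaking, gentle shaking, normal shaking with 0.05% yeast extract, and a filled, closed tube with 20 mM nitrate, vented occasionally for gas. If the plain culture grows, it was the inoculum. Growth only with gentle shaking suggests oxygen stress or CO2 loss at startup. Rescue by yeast extract suggests an adaptation problem or a nutrient shortfall, so try passaging without it, and remake the trace elements if that fails. If only the nitrate tube grows and the agar route fails, suspect aerobic respiration, and try nitrate for your preculture.

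Check which oxidase remains, too. If aa3 and cbb3 are both gone, the cells depend on the ba3 quinol oxidase, and I'd favour good aeration.

If both routes fail, ask for a live culture and some of their medium, then test both isolates in both media. Freeze your first good culture, and be wary of one that suddenly takes off after days, as it may carry a suppressor.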